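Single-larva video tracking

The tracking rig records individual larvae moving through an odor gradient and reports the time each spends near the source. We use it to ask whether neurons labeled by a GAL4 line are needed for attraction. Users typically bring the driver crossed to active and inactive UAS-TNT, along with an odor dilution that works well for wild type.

1. Also track each TNT line crossed to the background strain. Active TNT may weaken attraction without a driver, despite backcrossing and normal crawling speed, and inactive TNT cannot expose that. The evidence comes from one odorant and assay, so check on this rig.

2. Pilot several dilutions and fix the lowest concentration at which all three controls approach strongly and similarly. Saturating the wild-type response is insufficient.

3. Claim a requirement at that dose only when silenced larvae underperform both driverless active TNT and driver with inactive TNT. Otherwise, the stocks could explain the loss.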